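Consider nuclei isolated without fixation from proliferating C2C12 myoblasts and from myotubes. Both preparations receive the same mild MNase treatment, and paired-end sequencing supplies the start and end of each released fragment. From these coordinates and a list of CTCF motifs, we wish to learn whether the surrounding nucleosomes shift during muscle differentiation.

A fragment's length equals the DNA protected plus whatever remains untrimmed. A 147 bp core retaining 15–41 bp of linker gives 162–188 bp. An occupied CTCF site can give about 122–137 bp, tailing upward. A 130–200 bp count therefore potentially sums nucleosomes and bound factor.

It follows that we should discard the overlap, 138–161 bp, map flanks with the long class, and map the centre with the short one. Because protection varies and reports conflict, we verify the boundary on a length-versus-position plot of the better-bound state, placing it above the central cluster.

Depth scales all counts, so for matched digests and windows we calculate P(i) = S(i)/mean(S) across the region, where S is the three-bin average of midpoint counts in 10 bp bins. P reports positioning only. Bound motifs should show short-class peaks and long-class gaps, which we compare within fixed clusters defined by bound-state central signal.

Finally, length cannot identify protein, and fragile nucleosomes may contribute centrally. Assigning identity or CTCF loss requires H3 ChIP at two digestion strengths and CTCF ChIP in both states.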